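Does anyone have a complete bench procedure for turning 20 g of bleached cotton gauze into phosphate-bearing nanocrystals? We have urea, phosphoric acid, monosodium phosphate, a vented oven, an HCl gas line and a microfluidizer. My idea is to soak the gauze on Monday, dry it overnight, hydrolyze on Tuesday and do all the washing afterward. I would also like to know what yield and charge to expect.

Move the hydrolysis to Thursday. On Tuesday the gauze may be dry and white, but most of its urea will probably remain. Such material blackens almost instantly and irreversibly in HCl gas at room temperature. Step 3 is what protects your batch.

1. Mix the gauze in water with 6.0 g of phosphoric acid, 7.4 g of monosodium phosphate and 34.8 g of urea, all on a water-free basis. This gives a molar ratio near 1:0.5:0.5:4.7, counting cellulose as anhydroglucose, and 68.2 g of solids.

2. Heat at 105 °C with ventilation, budgeting 72 hours. A hotter oven saves time but degrades more cellulose.

3. Plot mass divided by 68.2 g as you go. Water leaves first, urea then gives a linear decline until around 36 hours, and labile products keep decomposing for most of another day. Stop when the curve is almost level, slightly above 1 − 34.8/68.2 = 0.49. A light brown surface is fine, but prolonged heating drives off ammonia and acidifies the material.

4. Blend, and let the powder pick up around 6% ambient moisture. Expose a little to HCl, and cure the remainder longer if it blackens.

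5. Hydrolyze for four hours at about 1.1 bar in properly vented equipment. Phosphate consumes acid, so allow for retention of 0.17–0.30 g HCl per gram of cellulose, versus 0.07–0.08 g for plain cotton. The color should deepen only slightly.

6. Flush out the gas, suspend the solid and neutralize to pH 6.5. If you plan to titrate, displace ammonium with 1 M HCl. Wash to below 50 µS/cm and microfluidize.

Expect roughly 70% yield, 1 mmol/g phosphorus and 2 mmol/g charge. High charge blurs titration endpoints, so cross-check by elemental analysis.

Urea residues are the apparent cause of blackening, but the mechanism and threshold are unknown, and the times reflect a single formulation. Trust your curve and test portion. Washing before gassing should also work, although that is untested.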